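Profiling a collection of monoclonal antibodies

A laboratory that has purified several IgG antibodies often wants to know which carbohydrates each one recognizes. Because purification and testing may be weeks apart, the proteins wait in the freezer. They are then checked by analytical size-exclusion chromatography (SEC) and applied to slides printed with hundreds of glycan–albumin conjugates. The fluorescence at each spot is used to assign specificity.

The customary practice is to freeze in plain PBS and accept any sample with a clean SEC trace. Yet freezing can give IgG new, apparently selective binding, probably through partial unfolding or aggregation, while that trace barely changes.

Protect the antibody before its first freeze. Measure its concentration and reserve an unfrozen reference. Then add one volume of 1 M trehalose to four of antibody (0.2 M final), or one volume of 10% bovine serum albumin (BSA) to nine (1% final). Correct for dilution, and prefer trehalose if absorbance readings, SEC or labeling will follow. Freeze single-use aliquots quickly and keep them at −80 °C. Do not expect either additive to repair earlier damage.

Judge quality on the slide, alongside an identically handled antibody against a known protein. Dinitrophenylated BSA and a Kdo trisaccharide can attract freeze-damaged IgG. Locate such spots on your own array by comparing fresh and repeatedly frozen control antibody, and set aside samples that bind only there. Protection over months is untested, so profile the reference early for later comparison.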